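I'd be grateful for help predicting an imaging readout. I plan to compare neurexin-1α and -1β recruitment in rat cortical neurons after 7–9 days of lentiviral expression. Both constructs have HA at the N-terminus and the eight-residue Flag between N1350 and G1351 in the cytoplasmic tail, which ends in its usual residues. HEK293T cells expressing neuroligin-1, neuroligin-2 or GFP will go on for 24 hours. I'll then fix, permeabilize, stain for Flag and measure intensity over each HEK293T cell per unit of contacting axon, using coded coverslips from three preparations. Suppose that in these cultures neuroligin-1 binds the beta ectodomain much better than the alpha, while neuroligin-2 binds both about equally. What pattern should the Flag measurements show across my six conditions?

I start with what concentrates neurexin at a contact: its ectodomain is trapped by neuroligin on the HEK293T cell, bringing the Flag-bearing tail along. Permeabilization makes that epitope accessible, and neuroligin binding cannot directly mask it.

Could the insertion disturb expression or surface delivery? Trafficking depends strongly on the C-terminal PDZ-binding motif, which is preserved here. Both isoforms also carry the same insertion in the same tail. To change the pattern, it would have to nearly abolish delivery or affect one isoform selectively, and I think neither is likely.

I also wonder about intracellular Flag and unequal expression. These could shift absolute intensities, but are unlikely to hide strong accumulation at contacts. The GFP cells give each construct's baseline, and neuroligin-2 checks that alpha can be recruited.

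So I expect low, diffuse Flag for both isoforms under GFP cells. Neuroligin-1 should give strong beta recruitment and much weaker alpha recruitment, possibly close to baseline. Neuroligin-2 should recruit both clearly and about equally, relative to their own GFP baselines. I can't rank neuroligin-2 against the neuroligin-1 and beta pairing from the binding information given.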